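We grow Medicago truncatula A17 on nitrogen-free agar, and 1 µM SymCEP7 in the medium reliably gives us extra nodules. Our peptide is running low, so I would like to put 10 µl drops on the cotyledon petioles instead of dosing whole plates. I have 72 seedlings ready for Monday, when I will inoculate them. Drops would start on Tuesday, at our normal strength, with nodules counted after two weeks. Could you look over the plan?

Keeping your normal strength is the natural choice, but 1 µM on petioles should give fewer, later nodules than water. This route promotes nodulation at 10 pM to 10 nM and has no detectable effect at 100 nM. It probably needs less peptide because it bypasses the root endodermis.

Dilute a hundredfold to 10 nM. Assign 24 seedlings each to water, 10 nM and 1 µM, the last to check the reversal. Start on Monday, by inoculation, and top up daily for five days. Limited evidence suggests Tuesday would be too late.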